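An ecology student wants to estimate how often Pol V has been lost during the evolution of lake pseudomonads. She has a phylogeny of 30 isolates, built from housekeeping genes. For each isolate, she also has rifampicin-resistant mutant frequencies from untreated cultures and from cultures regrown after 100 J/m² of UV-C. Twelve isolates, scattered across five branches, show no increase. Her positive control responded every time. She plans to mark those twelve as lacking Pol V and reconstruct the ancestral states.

**1. Why could her reconstruction invent evolutionary losses?**

It treats failure to respond at one harsh dose as absence of an enzyme. Sensitive isolates can carry multiple Pol V operons and still appear unresponsive, probably because few mutants survive. Her five branches could therefore reflect UV sensitivity. The control shows only that the dose suits the control.

**2. What should she measure before assigning states?**

Above all, she needs responses at low doses. She should expose equally dense, equally deep portions of independent cultures to 0, 2, 5, 10, 20 and 100 J/m², determine survival immediately, and regrow overnight without light. Mutant frequency equals resistant cells divided by viable cells, and induction equals the treated median divided by the untreated median. Evidence for this range is limited, so she should add smaller doses if the lowest kills heavily or induces most strongly.

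**3. What can she then put on the tree?**

She can map induction as "detected" or "not detected", using the latter only where low doses with good survival were included. Counting Pol V losses requires genetic evidence, since modest induction also occurs without that polymerase.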